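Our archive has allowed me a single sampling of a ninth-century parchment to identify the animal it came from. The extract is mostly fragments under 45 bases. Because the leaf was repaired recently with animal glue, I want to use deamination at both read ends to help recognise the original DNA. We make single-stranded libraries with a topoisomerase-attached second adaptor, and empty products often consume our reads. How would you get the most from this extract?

Control the empty products through adaptor design. Buy a short first adaptor, 5′-phosphorylated and HPLC-purified, with the stable abasic analogue dSpacer near its 5′ end, where a cleavable adaptor would have uracil. Use neither uracil-DNA glycosylase nor APE 1.

Digesting uracil-bearing dimers with those enzymes would also attack the parchment's deaminated bases. Even an already copied strand is vulnerable, since its copy remains unfinished until fill-in. You could lose the 3′ C-to-T rise, making original skin DNA look less convincing, with nothing amiss in yield, mapping or 5′ damage.

Rehearse on dilutions of expendable DNA and a blank, because dSpacer lets more dimers through than digestion at the lowest inputs. Then ligate the parchment DNA, copy with Taq, attach the second adaptor and purify. Give the PCR mix five minutes at 72°C before denaturing, and amplify with a polymerase that accepts uracil.

This behaviour has not been widely tested, so start with a small sequencing run. For each candidate species, plot the ends separately and look for C-to-T rising at both.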